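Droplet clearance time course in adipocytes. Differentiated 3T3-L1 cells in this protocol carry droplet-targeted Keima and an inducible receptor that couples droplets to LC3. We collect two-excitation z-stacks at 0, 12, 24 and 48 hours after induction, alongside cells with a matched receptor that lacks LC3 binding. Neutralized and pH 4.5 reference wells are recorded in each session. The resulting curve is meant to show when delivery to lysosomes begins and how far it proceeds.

A droplet's Keima signal shifts when the lysosome around it is acidic. Accumulating lipid can weaken that acidity, so a curve of positives may flatten while delivery continues. The pH 4.5 well would still look normal.

1. Hold the I560/I440 threshold at the neutralized wells' 99th percentile, so that all time points share one definition.

2. Include tagged LAMP1 and a spectrally distinct lipid dye, and score complete enclosure through each stack. Unlike LysoTracker, this locates droplets regardless of pH.

3. At every time point, for both receptors, record the fractions above threshold among enclosed droplets (s), free droplets (b) and all droplets (p). This matters most, because early sensitivity may not hold in loaded lysosomes.

4. Plot (p − b)/(s − b) to estimate lysosomal residence. Substitute enclosure counts when s and b converge, since the division then magnifies noise.

5. Assay LAMP1 on unpermeabilized cells, plus cellular and released triglyceride after six hours without serum. Exocytosis can also flatten the curve.

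Support comes largely from artificial tethering, so validate this locally. Consistently high s justifies simple thresholding.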